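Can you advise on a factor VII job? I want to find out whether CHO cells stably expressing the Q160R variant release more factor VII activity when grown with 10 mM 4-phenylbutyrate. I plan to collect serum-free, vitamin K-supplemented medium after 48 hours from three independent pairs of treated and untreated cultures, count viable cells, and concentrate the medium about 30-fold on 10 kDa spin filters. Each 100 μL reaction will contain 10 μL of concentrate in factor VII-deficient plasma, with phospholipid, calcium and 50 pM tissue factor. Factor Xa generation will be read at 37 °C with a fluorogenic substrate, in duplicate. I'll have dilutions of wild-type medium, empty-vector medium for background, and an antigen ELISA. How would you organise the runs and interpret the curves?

Let's begin with what makes the light. We measure substrate cleavage, so the slope of fluorescence tracks active enzyme. With no functional variant at all, we could still see a late rise from residual factor VII in the plasma, amplified by downstream proteases, including some cleavage by thrombin. Empty-vector concentrate shows us that floor, and wild-type dilutions pass through the same amplification, so we can calibrate against them.

Could carried-over phenylbutyrate imitate or hide a change? At under 200 Da it passes through a 10 kDa filter, so the free drug stays near 10 mM while factor VII concentrates. We then have roughly 1 mM at most in the reaction, much of it bound to plasma albumin. It is a weak calcium binder and absorbs negligibly at the usual coumarin wavelengths, so it is unlikely to shift the curves appreciably. We can confirm this by adding 1 mM to one wild-type dilution and the background.

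We should also consider cell number, because this dose may slow growth. Halving the population could hide a doubling of output per cell, but our viable counts let us correct for that. We'll report both per-volume and per-cell values, using each sample's actual concentration factor.

So we can go ahead. We put each treated and untreated pair on one plate, in duplicate, with empty-vector background and a wild-type series diluted in empty-vector concentrate, and start the reactions together. We take the first derivative of each curve and convert one preselected measure, such as lag time, into wild-type equivalents, staying within the standards. Earlier, steeper curves giving higher equivalents across the three pairs mean more activity released. If antigen rises proportionally, we have more protein of similar quality; if activity per antigen rises, we have a more active product. Curves matching background mean activity is below detection.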